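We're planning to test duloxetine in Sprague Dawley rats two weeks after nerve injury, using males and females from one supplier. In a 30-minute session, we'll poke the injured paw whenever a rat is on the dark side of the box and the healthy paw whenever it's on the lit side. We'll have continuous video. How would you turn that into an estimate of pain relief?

Before picking a score, notice that a single estimate would span two distinguishable sets of animals. When only one set can register a change, the other still counts in the denominator, and something strong and specific comes out looking mild and general. There's a similar difficulty in nematodes, where cells that mop up secreted peptide may stay equally bright when particular neurons are stimulated. Steady output from the remaining neurons probably helps mask the extra release.

For you, the masking group would be a sex whose controls never learn to escape the dark. In nerve-injured mice, the same protocol can succeed in males and fail in females, even though their total time in light is similar. Support for that is slim, there's no explanation yet, and I can't say that rats do it. If yours do, you'll underrate duloxetine or wrongly call it sex-specific.

Your vehicle rats can settle the question. Score percent time in light in five-minute blocks, plot every rat, and define its shift as the final block minus the first. Each sex should prefer the dark overall and show a positive shift, so inspect the confidence interval as well as the individual curves. Where that holds, estimate relief as the difference between vehicle and duloxetine shifts. Use a combined estimate only if both sexes pass and behave comparably. Where it doesn't hold, publish the curves and say that the drug test was inconclusive in that sex.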